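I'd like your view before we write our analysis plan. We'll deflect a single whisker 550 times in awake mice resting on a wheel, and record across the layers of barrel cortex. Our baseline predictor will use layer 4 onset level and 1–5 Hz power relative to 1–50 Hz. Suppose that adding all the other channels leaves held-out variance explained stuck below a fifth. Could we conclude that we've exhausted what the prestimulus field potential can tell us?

You could conclude only that more channels didn't help. Your plan varies where the signal is sampled, while holding fixed a rule for condensing it that was made for other circumstances. If such a rule removes something useful, applying it in more places removes the same thing each time. The resulting plateau looks like a limit of nature.

Your rule is the 1–5 Hz numerator, a legacy of anesthetized recordings. It loses information in awake barrel cortex, probably because quiet and active waking differ at frequencies up to about 20 Hz. Additional channels bring no gain in this preparation, so your imagined result is quite likely. Yet you would be declaring a ceiling at perhaps two thirds of what the same single electrode can deliver.

Search over frequency first. In each recording, lock away 30% of trials. From the two seconds before each stimulus, calculate ratios with several lower edges starting at 1 Hz and upper edges running from 5 to at least 40 Hz, leaving the denominator alone. Pick the winner by five-fold cross-validation on the training trials. It will often end in the high twenties, and sometimes at 40 Hz. Then test it against 1–5 Hz on the locked trials, looking for a gain above two resampling standard errors and no prediction after shuffling. Quote that score with its band, as what these predictors achieve.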